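"The metals prevent all clumping" is the tempting conclusion when the enzyme SOD1 stops aggregating after its copper and zinc are replaced. It overlooks that replacement can also oxidise the protein's cysteines. That unnoticed change possibly causes the block, making the metals' protection look greater than it is.

A chromosome stain sets a comparable trap. It should light up only where a chemically labelled DNA strand has been digested away. After strong acid fixation, however, unlabelled fly testes light up too, probably because acid breaks open the DNA to digestion. Both readings credit the sample with something that the treatment may have made.

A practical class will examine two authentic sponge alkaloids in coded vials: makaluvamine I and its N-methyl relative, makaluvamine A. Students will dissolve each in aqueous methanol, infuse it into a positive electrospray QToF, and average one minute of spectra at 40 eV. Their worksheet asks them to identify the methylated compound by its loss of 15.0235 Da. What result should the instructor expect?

The molecules are judged only after harsh treatment, which may generate a supposedly distinctive sign by a second route.

| Case | Treatment | Sign | Suspected second route |
|---|---|---|---|
| SOD1 | Metal replacement | No clumping | Oxidation |
| Chromosomes | Acid | Fluorescence | DNA breaks |
| Alkaloids | Collisions | Methyl loss | Core rearrangement |

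Analogy cannot say which fragments will form, but makaluvamine I is known to lose •CH₃ and CH₄ at this energy despite having no methyl group. Like the unlabelled tissue, it gives a false positive. Expect both vials to show the loss, and students to call both methylated or blame contamination.

Rewrite the worksheet to say that these losses do not establish N-methylation. Have students measure the instrument's mass bias, then distinguish the precursors: m/z 188.0818 for I and 202.0975 for A. They should find the same 14.0157 Da spacing between fragments that retain the core and its methyl, and confirm each vial against its reference spectrum.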